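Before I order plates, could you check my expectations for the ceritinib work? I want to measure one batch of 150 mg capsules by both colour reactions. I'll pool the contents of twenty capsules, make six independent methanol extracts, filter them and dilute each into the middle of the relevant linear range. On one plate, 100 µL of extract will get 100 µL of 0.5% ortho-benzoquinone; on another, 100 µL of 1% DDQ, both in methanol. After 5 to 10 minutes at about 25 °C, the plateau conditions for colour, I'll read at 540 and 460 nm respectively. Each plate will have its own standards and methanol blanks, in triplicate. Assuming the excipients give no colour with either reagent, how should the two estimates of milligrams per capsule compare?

Let's put the amounts side by side. Ortho-benzoquinone at 0.5% is about 46 mM and DDQ at 1% is about 44 mM, so each is a little over 20 mM in the well. If our diluted extract contains roughly 100 µg/mL ceritinib, with a molecular weight of 558, the well holds about 0.09 mM drug. That is a reagent excess of over two hundredfold, so neither runs out, and working mid-range keeps us clear of saturation.

Now we can ask whether small slips in reagent strength, time or temperature could separate the results. We read on the colour plateau, where a minute or a couple of degrees should change little. The quinones do age in methanol, so we make them fresh, but standards and samples on a plate share the same solution and temperature. Even a 10% change in colour yield would move both together and cancel. To bias the content, the change would have to affect samples differently from standards, and multichannel addition keeps that difference small.

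Methanol evaporation is the other candidate, since we might lose several percent of the volume in ten minutes. But the reader looks vertically through the well, so the rise in concentration is largely offset by the shorter path. Covering the plate handles most of the remainder.

Both reactions respond to the same electron-donating drug, and their different colour intensities are absorbed into their separate calibration slopes. With silent excipients and the same extracts, we should get matching estimates, within roughly 2 to 3% and with no meaningful systematic difference. Both should be near 150 mg per capsule if the batch is on label and extraction is complete, bearing in mind that an extraction loss would lower both equally. The plan is sound, so we can order methanol-compatible plates.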